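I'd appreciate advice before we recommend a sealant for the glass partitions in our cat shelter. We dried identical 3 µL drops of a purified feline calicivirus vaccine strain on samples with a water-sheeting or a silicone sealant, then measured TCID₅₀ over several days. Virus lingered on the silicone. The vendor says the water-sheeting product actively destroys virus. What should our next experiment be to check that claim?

Your next run should give both sealants the same amount of virus per square millimeter actually wetted. Sheeting thins the deposit, which can by itself cut survival severalfold. Your existing design suits a question about natural splashes, but it cannot establish active destruction.

Start by photographing drops of your suspending liquid on both cleaned surfaces, with a scale. Try confining equal inocula to equal patches. Silicone may make them retract, in which case scale each concentration in proportion to its footprint. If the silicone spot has one third the area, dilute its suspension threefold. Keep both well above detection, by several logs, and note the doses and drying times.

Run each sealant at a tenth of that density too. On one sealant, also put double the dose on double the area, which should leave survival about unchanged.

Hold temperature and humidity steady, and compare times to a common detection limit with confidence intervals. If the gap closes at equal density, spreading probably explains it. If it remains, the sealant may contribute something more, although faster drying is still a candidate.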